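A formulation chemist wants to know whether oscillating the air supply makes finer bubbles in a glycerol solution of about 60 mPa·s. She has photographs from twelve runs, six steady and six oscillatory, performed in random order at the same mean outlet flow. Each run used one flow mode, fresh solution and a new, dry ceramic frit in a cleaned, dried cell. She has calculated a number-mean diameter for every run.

Write each run's diameter as its mode's true mean, plus frit variation, drift and any effect of earlier use.

The last term matters when steady flow follows oscillation through the same diffuser in a viscous, wetting liquid. Bubbles then stay small, so baselines must come first. Here every run starts with a new, dry frit, making that term zero. Randomization guards against the other two.

Average the steady runs to obtain S and the oscillatory runs to obtain O. Report the reduction as 1 − O/S, with uncertainty from the scatter between runs.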